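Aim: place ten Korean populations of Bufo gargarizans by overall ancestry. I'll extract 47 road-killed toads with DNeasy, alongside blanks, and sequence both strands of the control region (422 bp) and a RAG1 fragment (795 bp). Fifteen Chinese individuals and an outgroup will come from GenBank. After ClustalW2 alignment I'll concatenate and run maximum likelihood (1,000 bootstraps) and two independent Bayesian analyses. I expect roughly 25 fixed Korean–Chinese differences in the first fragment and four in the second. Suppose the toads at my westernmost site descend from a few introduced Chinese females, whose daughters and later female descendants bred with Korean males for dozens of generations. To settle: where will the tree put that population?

Concatenation was developed for characters that share one genealogy, as genes from long-separated species often do. It assumes that every site reports the same history, so that the majority signal is the best guide. An introgressed population lacks that property. The control region is mitochondrial and passes intact from mother to daughter, whereas RAG1 is nuclear and comes from both parents.

In the proposed history, each generation of mating with Korean males halves the expected Chinese nuclear contribution. It falls to roughly 0.1% after ten generations and is negligible after dozens. These toads would therefore be essentially Korean, with Korean RAG1, while still carrying Chinese mitochondria.

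Such conflict matters only if the misleading fragment is strong enough to prevail. Here about 25 sites support a Chinese placement and four support a Korean one. Homoplasy in the fast-evolving control region may reduce its weight, but hardly sixfold, and RAG1's greater length adds mostly invariant sites. Bootstrapping resamples the same imbalance, and both Bayesian runs will converge on it, so neither gives a warning.

The tree will most likely put the westernmost population with the Chinese samples, with strong support, perhaps at the edge of that clade because of its RAG1 sites. That placement reflects its maternal line and misrepresents its overall ancestry. The fragments should be analysed separately, since Chinese control regions paired with Korean states at the four RAG1 sites would expose the introgression. Estimating overall ancestry then requires many unlinked nuclear markers, such as RAD-seq SNPs.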